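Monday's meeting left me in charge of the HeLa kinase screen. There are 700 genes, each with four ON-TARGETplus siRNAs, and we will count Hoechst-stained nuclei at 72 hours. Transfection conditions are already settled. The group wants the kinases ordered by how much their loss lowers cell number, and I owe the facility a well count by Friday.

Separate siRNAs would cost 2,800 wells per replicate, yet their averages may rank kinases no more reproducibly than 700 pools. I'll combine each set equally, at 20 nM overall, and request 1,400 wells for independent duplicates, ranking on mean plate-normalized log counts. Anything extra buys new sequences for the top kinases, since a third run would repeat the same off-target effects.

Reports on pools conflict. I'll add a small, equally replicated trial of both layouts and keep pools unless singles agree clearly better with another manufacturer's library.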